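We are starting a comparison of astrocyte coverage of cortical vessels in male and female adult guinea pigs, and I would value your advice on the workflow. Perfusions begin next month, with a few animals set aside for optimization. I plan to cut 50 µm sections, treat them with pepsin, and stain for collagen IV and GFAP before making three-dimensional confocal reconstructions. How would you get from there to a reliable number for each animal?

Use your optimization animals to establish a vessel label that does not rely on collagen IV. In perfusion-fixed adult rats, collagen staining often vanishes inside the heaviest GFAP wrapping despite pepsin, so reconstructions omit the best-covered wall and give low values. This rests on limited observations, and your pilot must show whether it extends to guinea pigs.

1. Try endothelial immunostaining or a cold-perfused fluorescent dextran–acrylamide cast. Require unbroken signal through wrapped segments and GFAP staining comparable to that after ordinary fixation. Both requirements matter, because in mice tomato lectin can leave a third or more of vessel area unlabeled, while fluorescent gelatin can cost you GFAP signal.
2. Reconstruct vessels from the accepted label, never borrowing from GFAP.
3. In both sexes, check whether collagen gaps favor GFAP-rich segments of similar depth and diameter.
4. Derive a single contact distance from plainly apposed processes, then report each animal's percentage of vessel surface lying that close to GFAP.
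5. Compare this with the collagen-only result. If collagen proves continuous in both sexes, your original panel is suitable.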